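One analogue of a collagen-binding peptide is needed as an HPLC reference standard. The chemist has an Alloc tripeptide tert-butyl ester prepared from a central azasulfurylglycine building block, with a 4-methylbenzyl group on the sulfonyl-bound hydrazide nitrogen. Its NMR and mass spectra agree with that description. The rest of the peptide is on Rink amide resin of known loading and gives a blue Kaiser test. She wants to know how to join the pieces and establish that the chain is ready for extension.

The route follows from what can happen to the activated acid. If the sulfonyl-bound hydrazide nitrogen carries hydrogen, such a fragment can cyclize or break apart, passing only its N-terminal residue to the resin. That is the circumstance that calls for temporary Fmoc protection.

Here the methylbenzyl group occupies that nitrogen. There is no hydrogen to lose at that position, and fragments substituted there couple well. The desired side chain is also in place already. Ordinary direct coupling is therefore the right choice, with every step at room temperature.

1. Calculate the resin amine as resin mass multiplied by loading. Each 0.100 mmol requires 0.125 mmol of fragment acid.
2. Convert the ester to the acid in 1:1 TFA/dichloromethane over 1.5 hours, then remove the TFA thoroughly.
3. Swell the resin in DMF and agitate it for 18 hours with the acid, DIC and HOBt at 1.25 equivalents each.
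4. Wash the beads and run a Kaiser test. Cleave a small sample for the routine LC-MS identity check.
5. Cap any remaining amine with acetic anhydride.
6. Take off Alloc using 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in 3:2 dichloromethane/DMF, in two treatments of 2 hours.
7. Rinse with 0.5% sodium diethyldithiocarbamate, which clears residual palladium and matters for the next coupling, and then continue the chain.

The expected readings follow from amide formation. Acylation consumes the primary amine responsible for the blue color, so the Kaiser test should become negative. Condensation removes one water molecule, so the neutral mass at step 4 should equal that of the cleaved starting peptide plus that of the fragment acid, minus 18 Da. When the main peak matches this value, she can accept the coupling and finish the standard as usual.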